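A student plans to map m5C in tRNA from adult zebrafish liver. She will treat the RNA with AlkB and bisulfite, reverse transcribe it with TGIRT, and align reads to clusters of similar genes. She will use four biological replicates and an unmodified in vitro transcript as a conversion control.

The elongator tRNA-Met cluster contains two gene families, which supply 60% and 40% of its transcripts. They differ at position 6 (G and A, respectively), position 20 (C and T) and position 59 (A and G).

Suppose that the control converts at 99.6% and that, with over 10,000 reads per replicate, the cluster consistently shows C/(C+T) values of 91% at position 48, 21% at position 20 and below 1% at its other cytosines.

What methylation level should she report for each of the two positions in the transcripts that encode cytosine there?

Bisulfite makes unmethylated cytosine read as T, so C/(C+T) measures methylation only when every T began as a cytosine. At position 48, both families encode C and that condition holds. We also need the reverse to hold, that every C in the reads began as a cytosine. At position 20, 40% of the transcripts carry uridine, and uridines in this part of the D loop are often modified. A group such as the one on acp3U blocks normal pairing, is not removed by AlkB and can make TGIRT insert the wrong base. Any resulting C would look legitimate, because the cluster also contains genes with C there.

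Could that be enough? The observed 21% fits 35% methylation of the first family, but it equally fits no methylation and misreading of about 53% of the second. Depth, replicates and an unmodified control cannot separate these explanations, and position 20 is an unusual place for m5C.

She should therefore report about 91% at position 48 and withhold a call at position 20. Her existing reads can be assigned to families by positions 6 and 59, which bisulfite does not change. If the C calls fall in reads with A6 and G59, they are not cytosine methylation.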